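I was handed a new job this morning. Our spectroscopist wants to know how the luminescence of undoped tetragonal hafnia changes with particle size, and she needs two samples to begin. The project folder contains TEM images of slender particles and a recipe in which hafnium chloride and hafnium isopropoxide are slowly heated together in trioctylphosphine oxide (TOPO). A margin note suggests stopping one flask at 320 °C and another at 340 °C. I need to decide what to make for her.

The phase of these crystals depends on how hot the solvent is when the precursors enter it. Slow heating gives monoclinic rods, probably nucleated during the climb, so changing the endpoint would leave her studying the wrong material.

I will therefore preheat two flasks, each holding 10 g of degassed TOPO under argon, to 340 and 390 °C. Each gets a glovebox-mixed charge of 2 mmol of each precursor, tipped in all at once with rapid stirring and an argon counterflow. I need the hood and shield for the flammable, corrosive fumes. I will begin with two-hour holds, then cool to about 80 °C and wash with acetone.

Both should yield tetragonal dots, with the hotter flask giving the smaller ones. The gap will be only around half a nanometer, so I must size a few hundred particles per sample, using a gentle beam to avoid converting them. I will also confirm both phases by diffraction before she attributes any spectral difference to size.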